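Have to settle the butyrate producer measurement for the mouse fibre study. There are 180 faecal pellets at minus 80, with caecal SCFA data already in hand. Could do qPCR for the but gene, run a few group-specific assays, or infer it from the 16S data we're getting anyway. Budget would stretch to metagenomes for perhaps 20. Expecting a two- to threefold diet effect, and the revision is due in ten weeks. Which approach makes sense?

I would run but qPCR on all 180, using the DNA extracted for 16S. It targets the function and should resolve a two- to threefold effect with reasonable group sizes.

Spend the first two weeks testing published primers on a dozen samples across diets, because primers designed around human isolates can miss mouse taxa. Deep-sequence the products too, since degenerate primers can amplify unrelated genes that inflate SYBR counts despite a correct band and matching Sanger read. If coverage is poor or many reads are off target, switch to group-specific assays for the likely producers in your mice.

Report copies per gram and relative to total 16S, spread diets across plates, and account for cage when testing diet effects and associations with caecal butyrate. Use 16S inference as support only, since close relatives differ in butyrate production. Save metagenomes for a reviewer request about pathways, including the butyrate kinase route that this assay misses.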